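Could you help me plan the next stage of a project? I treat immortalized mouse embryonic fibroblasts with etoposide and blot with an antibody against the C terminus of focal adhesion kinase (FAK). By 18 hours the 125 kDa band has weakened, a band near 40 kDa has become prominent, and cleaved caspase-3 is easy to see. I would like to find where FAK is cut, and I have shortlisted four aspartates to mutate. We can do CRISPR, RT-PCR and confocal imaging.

The usual approach is to mutate each aspartate and look for loss of the small band, but that assumes the band comes from FAK. DNA damage can induce FAK-related non-kinase (FRNK), a roughly 40 kDa protein made from an internal promoter and identical to FAK's C-terminal region, while FAK declines independently. Endogenous FRNK would appear with all four mutants, so put the cloning on hold.

1. Map your epitope. An antibody binding from methionine 693 onward sees both proteins. Choose a harvest time from your own time course; 20 µM etoposide for 14 to 24 hours suits fibroblasts.
2. Add QVD-OPh and confirm that caspases are blocked, for example by loss of PARP cleavage. FRNK will persist.
3. Give most effort to treating cells that lack full-length FAK. Disrupt an upstream exon, and verify that the allele spares the internal transcription unit. If the band still appears, it cannot be a FAK fragment.
4. Add actinomycin D (0.2 µg/mL) or cycloheximide (5 µg/mL) together with etoposide. Both suppress FRNK, but both can alter apoptosis, so this is only supporting evidence.
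5. Run RT-PCR for FRNK's unique noncoding first exon, a FAK-only region and a shared region. With FRNK induction, the first and third rise while the second stays level.
6. Confirm by deleting the FRNK-specific noncoding region, which should remove the band and preserve FAK expression.

Investigate FAK's decline separately. Protection by E64d and colocalization with LAMP2 would suggest lysosomal degradation, although E64d also inhibits calpains. For imaging, combine your antibody with one against the kinase region and mark adhesions with paxillin, since C-terminal staining hides replacement of FAK by FRNK.

Many lines do not induce FRNK, and real cleavage occurs. Return to your mutants if the band requires both FAK and caspases. Meanwhile, report "a 40 kDa C-terminal immunoreactive band, consistent with induced FRNK."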